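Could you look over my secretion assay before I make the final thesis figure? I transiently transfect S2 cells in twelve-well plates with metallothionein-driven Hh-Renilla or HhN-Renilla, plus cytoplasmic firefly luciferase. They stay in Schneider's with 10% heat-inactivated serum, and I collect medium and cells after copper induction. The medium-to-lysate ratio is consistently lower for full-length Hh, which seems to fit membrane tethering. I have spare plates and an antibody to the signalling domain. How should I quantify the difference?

Your lysate reading counts uncleaved precursor along with mature Hh, and cleavage needs cholesterol that S2 cells cannot synthesize. Complete medium may supply too little for an overexpressed construct. Some of your apparent tethering could thus be precursor stuck in the endoplasmic reticulum. I would repeat the assay with added cholesterol, as follows.

1. Once transfection is complete, add a water-dispersible cholesterol concentrate to your complete medium. Start at 1×, or 4 µL per mL of a 250× stock. Five days of supplementation before induction is an established schedule. If your transient assay must be shorter, begin before transfection.

2. Keep cholesterol in every medium change for both constructs. Induce for 36 hours in fresh supplemented medium with 100 µM copper sulfate.

3. On the first run, compare 0, 0.5×, 1× and 2×. Include carrier alone if you can get it, because carriers such as cyclodextrin could alter release.

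4. Blot the lysates. Expect processed fusion near 56 kDa and precursor near 80 kDa, and calculate f = processed/(processed + precursor). Settle on the lowest dose where f stops climbing and the cells stay healthy, using firefly activity to help judge that.

5. Calculate R = medium activity/lysate activity. If cholesterol was limiting, f and R should increase for Hh, while R for HhN should not. If cleavage was already complete, expect little change.

6. Estimate release relative to mature cellular protein as R/f. This assumes that both forms are equally luminescent and only the processed one gets out. If half the lysate signal is precursor, R is about twofold too low. Put R, f and the dose in your figure.

Describe whatever gap remains as a difference in secretion. It cannot give you tether strength, because HhN accumulates in the endoplasmic reticulum and Golgi and is more sensitive to COPII depletion, making it an imperfect baseline.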